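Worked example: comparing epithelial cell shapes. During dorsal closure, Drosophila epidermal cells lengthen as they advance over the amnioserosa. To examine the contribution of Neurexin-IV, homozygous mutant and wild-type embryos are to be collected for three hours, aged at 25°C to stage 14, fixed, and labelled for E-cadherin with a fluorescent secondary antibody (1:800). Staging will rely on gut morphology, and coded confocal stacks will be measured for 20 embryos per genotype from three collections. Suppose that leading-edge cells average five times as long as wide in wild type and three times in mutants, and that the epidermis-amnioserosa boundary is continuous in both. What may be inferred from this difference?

Let's start with what we have measured: a length-to-width ratio of five in wild type and three in mutants, a drop of 40%. Before assigning that to Neurexin-IV, we should ask whether preparation could have produced it. If mutant tissue were fragile, fixation and staining might tear the epidermis away from the amnioserosa, and cells released before they were fully fixed might recoil. To shift the average this far, however, separation would have to affect much of the leading edge, and we would see gaps in the E-cadherin outline. The boundary is continuous in both genotypes, so tearing is not a credible explanation. Ordinary fixation shrinkage should affect length and width similarly and largely drop out of the ratio.

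Next we ask whether the mutants are simply younger, since these cells lengthen as closure proceeds. Staging by the size of the dorsal opening would be circular, because the mutation may affect closure itself. Gut morphology gives us a separate clock. There is still some spread within stage 14, but we would need a substantial, consistent age bias across three timed collections to turn five into three, and nothing here suggests one.

So we can infer that Neurexin-IV is needed for leading-edge cells to reach their normal elongated shape at stage 14, with mutant cells less elongated while remaining in contact with the amnioserosa. The ratio alone does not tell us whether they are shorter, wider or both, although the same stacks will. Nor does it show that the protein acts within these particular cells, or that closure ultimately fails. Those claims would need tissue-specific rescue and observation of later stages, respectively.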